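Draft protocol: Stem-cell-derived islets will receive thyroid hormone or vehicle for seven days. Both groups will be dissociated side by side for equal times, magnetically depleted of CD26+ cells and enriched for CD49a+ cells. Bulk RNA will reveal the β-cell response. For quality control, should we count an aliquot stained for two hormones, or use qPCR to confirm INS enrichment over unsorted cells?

Comments: Dissociation stress is the obvious worry, but both groups get identical handling.

More important is that the sample takes its name from the markers used to collect it. A marker that mostly recognises one lineage may also recognise a rarer one, whose features get misassigned. In monkey cortex, a standard stain for pyramidal neurons also marks probable interneurons, making their receptors look pyramidal.

If treatment alters the abundance of such a minority here, you could report a β-cell response that never occurred, while INS enrichment still looked excellent.

Count stained cells, because δ cells can be retained with the CD49a+ fraction, sometimes at about one in six. The explanation is unconfirmed and the finding isn't consistent across laboratories, so establish your own figure.

1. Plate each preparation sparsely and stain for insulin and somatostatin, with DAPI. Glucagon as the second hormone would miss δ cells.
2. Score several hundred cells as insulin-only, somatostatin-only, double-positive or double-negative.
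3. Compare somatostatin-only fractions between groups before interpreting expression changes, especially in SST or HHEX.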